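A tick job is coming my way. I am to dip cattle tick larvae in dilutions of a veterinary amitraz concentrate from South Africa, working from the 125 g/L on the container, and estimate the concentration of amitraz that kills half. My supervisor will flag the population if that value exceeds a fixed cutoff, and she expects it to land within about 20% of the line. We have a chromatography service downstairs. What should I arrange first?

Every dilution rests on that 125 g/L. Crop insecticides and fungicides sold in France assay from roughly 25% below label to 40% above. Whether veterinary dips do likewise is unsettled, but a weak container would make my ticks look tougher and could wrongly flag them. I'll mix it well and have three separately diluted portions chromatographed against a certified standard, plus one spiked with known amitraz to check recovery. Poor recovery or disagreeing replicates means fixing the analysis first. Then I'll keep 125 if it fits within assay uncertainty, and otherwise dose by the measured content and report both.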